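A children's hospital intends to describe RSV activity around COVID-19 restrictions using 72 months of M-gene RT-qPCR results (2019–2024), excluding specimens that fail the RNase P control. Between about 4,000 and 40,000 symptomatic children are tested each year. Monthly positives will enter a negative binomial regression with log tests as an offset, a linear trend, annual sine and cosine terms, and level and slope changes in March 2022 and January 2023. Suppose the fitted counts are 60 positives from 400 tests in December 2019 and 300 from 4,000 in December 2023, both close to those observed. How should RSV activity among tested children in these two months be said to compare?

With log tests as an offset, the regression describes positives per test. The fitted counts must therefore be divided by their denominators: 60 of 400 is 15% in December 2019, and 300 of 4,000 is 7.5% in December 2023. Detections rose fivefold while testing rose tenfold.

One possible concern is the variance assumption. Negative binomial regression was built for unbounded, overdispersed counts, and it weights busy months less heavily than Poisson regression does, which can shift estimated level and slope changes. Here, however, positives are far below the ceiling set by the number of tests, and both fitted values are close to the observations. Erasing the difference would require a twofold distortion, yet the raw proportions give the same answer without any model. Comparing December with December also holds the fitted seasonal terms constant.

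The offset also comes from settings where the denominator is an exposure, such as person-years, whose units are comparable. Tests need not behave that way. A tenfold expansion probably brings in milder illness, and other respiratory viruses can swell the denominator. These effects could readily be large enough to halve positivity without any fall in community RSV incidence. They limit extrapolation and causal explanation, but do not alter the proportion among the children actually tested, which is the comparison requested.

RSV positivity among tested children should be reported as about half as high in December 2023 as in December 2019: 7.5% versus 15%, a ratio of 0.5 and a difference of 7.5 percentage points. The counts and the tenfold increase in testing should appear alongside it. The comparison does not by itself establish that community incidence fell or that restrictions caused the difference.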